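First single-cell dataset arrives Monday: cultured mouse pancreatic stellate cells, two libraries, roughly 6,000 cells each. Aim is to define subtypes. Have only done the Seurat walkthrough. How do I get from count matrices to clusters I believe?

Use the standard Seurat workflow, then try to explain each cluster away. Cultured stellate cells often vary along an activation gradient, so expect a few states with soft boundaries.

1. Run QC on each library separately. Start with over 1,500 genes and under 10% mitochondrial reads, then adjust to the distributions. The mouse prefix is lowercase "mt-", unlike the walkthrough's.

2. Remove doublets with scDblFinder per library, expecting around 5% with standard 10x chemistry.

3. Merge, log-normalise, select 2,000 variable genes and start with 20 PCs. Add Harmony only if matching populations separate by library, remembering that it can erase real differences between conditions.

4. Check identity with Col1a1, Pdgfrb, Des, Dpt and Ly6a. Remove clusters of macrophages (Ptprc, Lyz2), epithelium (Epcam), endothelium (Pecam1) and mesothelium (Msln, Upk1b and Upk3b, without Dpt), then redo variable genes and PCA. Mesothelium can co-purify with stellate cells and shares Fabp4, Pdpn and Pdgfra, so it easily passes for a subtype. Its share is hard to predict but may reach a third or so, so check large clusters too.

5. Score the cell cycle using mouse orthologues. If phase drives the clustering, regress the scores out and compare both versions.

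6. Cluster at resolutions from 0.1 to 0.8 and use clustree to find a stable range. Repeat with 15 and 30 PCs and random 80% subsets, keeping groups that persist.

7. Run FindAllMarkers and merge clusters lacking several distinguishing genes. Distrust those defined mainly by low counts, ribosomal genes or handling stress (Fos, Jun, Hspa1a).

8. Annotate what remains, looking for myofibroblastic (Acta2, Tagln), inflammatory (Il6, Cxcl1) and proliferating (Mki67, Top2a) programmes. If these blend smoothly, report module scores or use cNMF, which handles gradients better.

I'd believe a cluster that survives those changes and appears in both libraries, assuming they are replicates. Before calling it a subtype, confirm it by staining or flow in an independent prep. Marker p-values treat cells as replicates, so they overstate the evidence.

Before Monday, rehearse on a public fibroblast dataset with a fixed seed, and find out which mice, passage and processing day went into each library.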